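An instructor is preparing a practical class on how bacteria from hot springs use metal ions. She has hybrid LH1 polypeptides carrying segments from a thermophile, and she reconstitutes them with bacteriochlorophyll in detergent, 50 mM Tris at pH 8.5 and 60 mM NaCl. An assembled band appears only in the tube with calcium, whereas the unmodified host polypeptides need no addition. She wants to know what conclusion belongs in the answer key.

**1. Can the key say that calcium is required?**

It cannot yet. Ionic strength, half the sum of each ion's molarity times its charge squared, is about 0.075 M here. Weak calcium-free assembly can vanish around 0.06 M.

**2. Doesn't the host control validate the buffer?**

No. Robust native polypeptides can assemble even in phosphate at an ionic strength of 0.12 M.

**3. What should she do?**

She should rerun both tubes without NaCl, bringing the buffer below 0.02 M. Any calcium-free assembly rules out a strict requirement. Because these thresholds are tentative, she should also try intermediate salt levels.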